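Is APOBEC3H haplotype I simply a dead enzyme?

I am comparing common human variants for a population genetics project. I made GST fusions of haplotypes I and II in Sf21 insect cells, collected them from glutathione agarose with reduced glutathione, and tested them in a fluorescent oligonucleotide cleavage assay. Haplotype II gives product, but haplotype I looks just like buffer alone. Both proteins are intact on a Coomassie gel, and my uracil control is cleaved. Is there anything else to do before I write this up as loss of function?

Most people would first add more eluate, purify faster or add RNase. None of those is a dependable fix here. GST-tagged haplotype I from insect cells can lose all detectable activity when eluted, for reasons that are unknown, so your blank does not establish loss of function. An active haplotype II eluate does not show that haplotype I survived the same treatment.

Test both proteins while they are still attached to freshly washed agarose. Do the capture and assay together, because bound enzyme also loses activity at 4°C. These conditions are reasonable starting points.

1. Capture both haplotypes and an E56A catalytic mutant from new lysates.
2. Rinse with cold PBS containing 250 mM NaCl, including 1% Triton X-100 at first and then omitting it.
3. Add one bead volume of 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
4. Transfer 18 µL portions at once through a wide-bore tip, resuspending between transfers. Save some for a stained gel.
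5. Add 2 µL of 1 µM fluorescent substrate whose lone cytosine follows a thymine.
6. Agitate for two hours at 37°C so that the agarose never settles.
7. Spin down, expose the supernatant to uracil DNA glycosylase and then alkali, and separate the fragments on a denaturing gel.
8. Subtract background and compute product/(product + remaining substrate).

Expect no product with E56A or without glycosylase. Incubate your uracil control with beads too, to confirm that DNA is recovered.

Compare the haplotypes at equal enzyme amounts on the stained gel, where you should expect similar activities. Equal lysate volumes can mislead because the variants may accumulate differently.

The elution effect is a qualitative observation for this one construct, so check it by eluting part of the new batch and testing matched amounts side by side. If you later need soluble haplotype I, try Strep-tagged protein from human cells, eluted with desthiobiotin.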